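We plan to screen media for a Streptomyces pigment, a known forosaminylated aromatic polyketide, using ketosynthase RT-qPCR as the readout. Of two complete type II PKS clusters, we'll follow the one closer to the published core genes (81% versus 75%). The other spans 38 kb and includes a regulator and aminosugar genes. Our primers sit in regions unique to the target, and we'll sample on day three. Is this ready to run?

Best answer: Cross-amplification is the usual concern with related ketosynthases, but your unique primer sites address that.

What catches my eye is that the marker was chosen by its likeness to a widely shared component. Such components do much the same job in many pathways, so a modest lead in identity probably reflects family history and may say little about the end product.

Your ketosynthase is that component, while the genes that could explain the pigment's sugar sit in the cluster you aren't measuring. You could select a medium that induces an unrelated pathway and discard the best one for pigment.

A producer can trail on all its core genes, and even miss a database hit to a related compound that its rival gets. So run tblastn across the genome with SpnO, SpnN, SpnQ, SpnR and SpnS. If the full forosamine set and a glycosyltransferase lie in the 75% cluster, provisionally credit it with the entire pigment, backbone included. Experience elsewhere is mixed, so pilot primers for both clusters on pigmented and unpigmented cultures. Base the screen on whichever follows production, and confirm that inactivating its ketosynthase removes the pigment and that complementation brings it back.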